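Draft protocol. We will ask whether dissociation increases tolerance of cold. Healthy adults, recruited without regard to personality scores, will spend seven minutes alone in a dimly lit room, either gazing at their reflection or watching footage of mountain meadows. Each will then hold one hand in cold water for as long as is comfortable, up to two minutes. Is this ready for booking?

Comments. The only reference group receives an intervention whose neutrality is assumed. If such a reference shares some of the treatment's action, only the excess shows up in the comparison. Fly neurobiologists meet this with an inactivated protein used as the control for blocking synapses: it can slightly alter nerve branching itself, possibly through residual activity, and so obscure a subtle effect.

Here the meadow footage is a weak dose of the treatment. Watching nature scenes passively, alone and in low light, increases depersonalization/derealization (DPDR) in people of average or high trait dissociation. Any effect of DPDR on cold tolerance would be partly present in both groups, and you might wrongly report that there is none. Please revise before booking.

1. Replace the footage with a neutral factual article, read for seven minutes under identical conditions. Reading appears to spare DPDR, though the evidence is limited.
2. Obtain trait scores on an earlier day.
3. Rate DPDR and absorption before and after the activity, and again after immersion. Start immersion promptly, since effects can fade within ten minutes.
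4. Confirm that readers' DPDR holds steady. Don't treat them as free of absorption, which reading can also raise.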